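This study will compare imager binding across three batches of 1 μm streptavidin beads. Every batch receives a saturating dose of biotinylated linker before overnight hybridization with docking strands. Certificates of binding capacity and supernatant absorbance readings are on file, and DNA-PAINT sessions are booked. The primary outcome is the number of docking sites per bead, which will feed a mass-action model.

Entering the certified capacity could overstate imager binding about a thousandfold, since such beads may have only hundreds of accessible sites. Absorbance cannot correct this because it also counts hidden strands. The shortfall is documented for just one product, so we will measure every batch.

We will acquire whole-bead movies with HILO illumination and an astigmatic lens, using 100 ms frames for 30 minutes at 500 pM imager, diluted further if spots overlap. After isolating beads with DBSCAN and excluding misshapen clouds, we will merge consecutive localizations into events.

We will simulate event totals over a range of site numbers, using the imager's off-rate and the origami on-rate of 10⁶ M⁻¹ s⁻¹, and invert that relation for every bead. At 500 pM, the answer should be near the event total divided by 0.9.

Estimates must hold for half-length movies and a second concentration, and noncomplementary controls must give far fewer events. We will report distributions of origami-equivalent accessible sites and the fraction of beads at background. The mass-action model will use the same on-rate.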